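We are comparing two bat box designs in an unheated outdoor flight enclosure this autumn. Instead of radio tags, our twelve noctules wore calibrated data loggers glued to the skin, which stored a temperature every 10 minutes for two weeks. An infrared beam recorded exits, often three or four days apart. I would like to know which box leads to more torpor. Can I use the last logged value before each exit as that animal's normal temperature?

Exits three or four days apart suggest long cold spells. Those can put the mode within torpor, and skin may still read cold at an exit, so either reference could undercount torpor.

Pool each logger's valid readings and set the cutoff at their 80th percentile minus 3°C, scoring two or more consecutive lower readings as torpor. Plot every trace to verify that the percentile is truly warm, which requires over about a fifth of readings to be warm. Otherwise, report that animal's duration as a lower bound. The rule is unvalidated, so see whether other margins change your box ranking.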